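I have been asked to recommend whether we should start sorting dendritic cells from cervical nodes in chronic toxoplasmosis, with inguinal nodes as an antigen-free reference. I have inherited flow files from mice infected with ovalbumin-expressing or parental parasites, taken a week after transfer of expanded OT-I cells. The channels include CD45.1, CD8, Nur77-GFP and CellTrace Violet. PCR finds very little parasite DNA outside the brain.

My recommendation depends on whether antigen is being seen, and where. I could rank the nodes by GFP, but in expanded cells at day seven it may look identical across infections despite a strong response. I might cancel a sound project that way. That failure is known from only one model, so I will check the reporter against our parental group while letting the violet channel decide.

I will select CD45.1 donors and calculate the percentage that have become as dim in violet as host CD8 cells. For each node type, I will subtract the parental average from the ovalbumin average, with experiment as a block. A consistently positive gap means antigen-dependent stimulation and justifies continuing.

The proposed reference worries me too. Inguinal nodes can show as much dilution as cervical nodes, and scarce DNA does not exclude leftover antigen. They need the same comparison.

Even two positive sites could reflect cells dividing elsewhere and recirculating. Before we pay for sorting, I will request an earlier harvest or an egress block after homing.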